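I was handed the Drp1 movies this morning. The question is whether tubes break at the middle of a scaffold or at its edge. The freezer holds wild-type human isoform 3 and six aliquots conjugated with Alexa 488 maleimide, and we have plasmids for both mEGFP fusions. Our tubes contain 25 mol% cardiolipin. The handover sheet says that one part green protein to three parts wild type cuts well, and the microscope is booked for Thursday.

Normally I would trust that cutting, but wild type could account for all of it while working scaffolds stay dark. This Alexa chemistry can leave essentially no lipid stimulation.

I'll assay each probe unmixed against wild type, keeping it only if cardiolipin liposomes clearly accelerate its phosphate release and it stays on tubes after ten minutes and a wash. BODIPY-FL iodoacetamide might pass, but I'd watch for aggregates. GFP hurts at either end and labs' findings diverge, so I'll check both fusions. If the C-terminal one passes, I'll image it 1:1 with wild type.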